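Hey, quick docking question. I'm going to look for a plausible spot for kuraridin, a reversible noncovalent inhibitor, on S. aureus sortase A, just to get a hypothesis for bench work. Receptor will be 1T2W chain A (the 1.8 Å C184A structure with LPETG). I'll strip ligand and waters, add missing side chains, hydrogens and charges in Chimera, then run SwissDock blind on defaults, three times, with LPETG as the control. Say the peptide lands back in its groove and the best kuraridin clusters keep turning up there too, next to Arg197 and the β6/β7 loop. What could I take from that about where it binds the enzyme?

The first difference between your receptor and the real enzyme is the missing Cys184 sulfur, and adding missing side chains won't restore it because the residue is a complete alanine. That would be decisive for an inhibitor that reacts with the thiol. For a noncovalent ligand of kuraridin's size, it removes one heavy atom at one end of an extended groove. It could change a pose or the ranking of close contacts, but it is unlikely to create the preference for the whole site. You can check cheaply by restoring the cysteine and seeing whether the best poses clash.

The other difference is that your control has an advantage kuraridin lacks. The structure was solved with LPETG bound, so recovering the peptide shows that the setup can find a pocket already fitted to it, without showing equal accuracy for a prenylated chalcone. The β6/β7 loop is mobile, and freezing it could favour the groove. To overturn your reading, though, that bias would have to hide a better site elsewhere. The groove is the enzyme's main ligand-binding cleft, with a hydrophobic floor and Arg197 nearby, so it is a chemically sensible place for this molecule. I would expect loop movement to affect orientation more than location. Agreement among three runs shows that the search converges, since all three share the same receptor and scoring.

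You could reasonably take the substrate groove, near Arg197 and the β6/β7 loop, as a plausible binding site and your leading hypothesis, with kuraridin obstructing LPXTG recognition. That is what you wanted from the docking, although individual hydrogen bonds and affinity scores remain tentative. At the bench, look for competition with an LPETG substrate, then test groove mutants with a direct binding assay, since mutating Arg197 itself cripples catalysis.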